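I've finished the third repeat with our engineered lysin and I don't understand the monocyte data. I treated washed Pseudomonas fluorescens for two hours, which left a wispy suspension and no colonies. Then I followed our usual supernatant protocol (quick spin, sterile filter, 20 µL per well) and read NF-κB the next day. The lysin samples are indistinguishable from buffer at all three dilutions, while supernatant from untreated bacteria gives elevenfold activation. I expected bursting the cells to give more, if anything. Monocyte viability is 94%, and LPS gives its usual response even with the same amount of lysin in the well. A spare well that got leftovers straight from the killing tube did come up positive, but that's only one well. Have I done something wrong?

Probably not. My best bet is that the filter, and perhaps the spin, is removing your active material. Many engineered lysins are cationic and may bind LPS, peptidoglycan and released DNA into aggregates that pellet or stay on a 0.22 µm membrane. That mechanism isn't certain, and your spare well is only a hint, but it and the wisps both fit. Untreated bacteria shed vesicles and flagellin that pass through readily, so their signal doesn't show that filtering your lysate is harmless.

To check, split one killing reaction into whole lysate, spun but unfiltered supernatant, filtered supernatant, and pellet resuspended to the starting volume. Test each in triplicate at your three dilutions, alongside matching fractions from untreated bacteria.

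- If the lysate and pellet are active, the spin is removing the stimulus. Use whole lysate as your main sample.
- If the supernatant is active only before filtration, the filter is retaining it. Use unfiltered material, keeping the filtrate only as a paired comparison. Even a low-binding membrane would retain aggregates by size.
- If everything is weak, lysin may be masking agonists during the two hours at its higher tube concentration, which your LPS control doesn't test. Incubate active bacterial supernatant with lysin under killing conditions and assay it directly. If activity falls, try the lowest dose that still kills.

Also treat an aliquot with DNase I before spinning, using about 20 µg/mL for 30 minutes at 37°C with magnesium and calcium in excess of any EDTA. Recovery in the filtrate would implicate DNA trapping, and the lysate will pipette more evenly. Include a DNase-only well.

Confirm sterility by plating 100 µL of each treated fraction, neutralizing residual lysin, and incubating for 48 hours at 28 to 30°C for P. fluorescens. If colonies appear, strengthen the treatment or use fewer bacteria. For unfiltered samples, resuspend with wide-bore tips and use the same effective antibiotic in every well so that growth doesn't confound the comparison. If the fractions remain ambiguous, sonicate an equal number of bacteria, check sterility, and test with and without lysin to separate rupture from the enzyme's other effects.

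Keep your three repeats. They show that little activity reaches the filtrate, but don't yet show that lysin killing is less inflammatory overall.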